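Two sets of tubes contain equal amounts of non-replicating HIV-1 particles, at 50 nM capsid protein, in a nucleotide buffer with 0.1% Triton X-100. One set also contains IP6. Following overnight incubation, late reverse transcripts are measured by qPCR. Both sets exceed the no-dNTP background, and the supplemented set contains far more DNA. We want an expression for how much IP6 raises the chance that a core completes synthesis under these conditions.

Let N be the number of cores, p their completion probability and e the detection efficiency. Background-corrected copies are then L = Npe. Matched tubes share N and e, giving L(with IP6)/L(without IP6) = p(with IP6)/p(without IP6).

With sparing melittin permeabilization, the denominator can be inflated, possibly by surviving membrane that shelters cores, and the dose must be titrated first. Here, Triton is well above its critical micelle concentration and dissolves the envelope. The ordinary ratio therefore answers the question. Calculate it for each replicate pair and report its uncertainty.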